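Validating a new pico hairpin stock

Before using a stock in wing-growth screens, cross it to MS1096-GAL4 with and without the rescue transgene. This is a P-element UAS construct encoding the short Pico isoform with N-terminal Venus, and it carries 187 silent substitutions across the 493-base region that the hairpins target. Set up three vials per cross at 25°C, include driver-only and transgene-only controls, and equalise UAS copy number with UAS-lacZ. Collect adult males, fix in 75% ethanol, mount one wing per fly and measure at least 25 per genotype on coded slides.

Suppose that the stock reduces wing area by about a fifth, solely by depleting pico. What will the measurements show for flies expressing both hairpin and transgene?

RNAi needs near-perfect pairing over about 21 bases. With a substitution every two or three bases, the transgene's message escapes silencing while encoding the same Pico sequence. Venus could prevent rescue only by disabling Pico, but it folds independently and sits at the terminus, leaving the internal RA and PH domains intact, so there is little reason to expect that. UAS-lacZ keeps competition for GAL4 equal.

Flies expressing both constructs should therefore have wings restored to about the driver-only area, or somewhat larger if the transgene alone promotes growth. Wing area typically varies by only a few per cent, so 25 wings will readily distinguish this rescue from the 20% reduction.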